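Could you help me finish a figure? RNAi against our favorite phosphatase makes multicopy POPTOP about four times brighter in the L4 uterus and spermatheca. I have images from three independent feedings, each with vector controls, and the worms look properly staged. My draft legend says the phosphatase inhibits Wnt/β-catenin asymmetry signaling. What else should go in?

That legend could be calling an activator an inhibitor. Here the array can follow nuclear POP-1 upward, and animals lacking the activator LIT-1 glow two to three times brighter. Not every lab sees this, so check a temperature-sensitive lit-1 mutant against controls, shifting both a day before imaging.

Add panels showing gonadal GFP::POP-1 and seam cell number after maternal RNAi. More nuclear POP-1 plus fewer than 16 seam cells per side would suggest your phosphatase aids signaling. Until localization and fate agree, write only that knockdown increases reporter fluorescence.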